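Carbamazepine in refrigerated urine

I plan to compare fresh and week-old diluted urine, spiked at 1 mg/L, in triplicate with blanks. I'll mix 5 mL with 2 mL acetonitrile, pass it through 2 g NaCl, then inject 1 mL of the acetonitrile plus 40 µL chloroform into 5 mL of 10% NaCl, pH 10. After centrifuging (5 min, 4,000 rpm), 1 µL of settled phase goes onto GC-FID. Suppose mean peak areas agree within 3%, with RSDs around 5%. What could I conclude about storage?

Consider what the carbamazepine experiences, assuming you spike it before the week begins. It sits cold and mostly dark as a neutral molecule, roughly a hundredfold below its solubility. Its carboxamide group hydrolyses very slowly under these conditions, even if bacteria raise the urine's pH. Urates or phosphates may precipitate, but a neutral, moderately lipophilic drug has little reason to follow them or to stick appreciably to ordinary containers.

During extraction it moves into acetonitrile, meets pH 10 brine for a few minutes, and enters chloroform. That alkaline exposure is too brief and mild to matter. Its harshest moment is in the hot injector, where some may become iminostilbene. Both fresh and stored samples experience this, however, so a steady fractional loss cancels. To hide real degradation, inlet response or extraction recovery would have to rise for the stored samples by almost exactly the amount lost. That is unlikely, especially if you run both sets together.

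The remaining limit is how small a loss you could see. With triplicates and RSDs of 5%, the standard error of the difference is about 4%, giving a 95% interval of roughly ±11% around the observed difference. Agreement within 3% therefore argues against a substantial loss, although it does not establish that the loss is below 3%.

You could reasonably conclude that carbamazepine at 1 mg/L in diluted urine shows no detectable loss after a week of refrigeration, within the method's precision, and that this storage is suitable for your assay. That is also what its chemistry predicts. State the temperature and container, and describe the result as applying to spiked parent drug. If you instead add the spike after ageing the urine, the result shows only that storing the urine does not measurably change the assay's response.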